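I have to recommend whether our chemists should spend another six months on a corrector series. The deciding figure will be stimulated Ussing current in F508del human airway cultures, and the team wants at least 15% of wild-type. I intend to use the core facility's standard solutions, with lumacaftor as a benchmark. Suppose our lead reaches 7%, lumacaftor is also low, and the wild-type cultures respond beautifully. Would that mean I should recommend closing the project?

Before recommending anything, I need to get the facility's recipe and see whether it contains phosphate. Corrector-rescued F508del-CFTR gives less stimulated current without it. For lumacaftor the gap is about 2.5- to 4-fold, and a gap that large could carry a compound across our cutoff. Good wild-type traces offer no reassurance, since wild-type current doesn't detectably respond to the omission. My numerator would shrink while my denominator held steady.

Here is the order I'll work in.

1. I'll read both bath recipes. If they already provide about 3.6 mM phosphate and apical sodium, I can take 7% as weak rescue in the ordinary way.
2. If phosphate is missing, I'll request new recordings in Krebs-Ringer containing 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄. These will cover the lead, lumacaftor, vehicle and wild-type.
3. I'll ask for sodium to remain in the apical solution, as the enhancement probably involves sodium-coupled phosphate uptake. Apical amiloride at 10 μM will deal with sodium channel current.
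4. I'll have sister corrected cultures mounted at the same time without the phosphate salts, with potassium, chloride and pH matched. After stimulation, a larger CFTRinh-172-sensitive current with phosphate will show that our readout depends on it.
5. I'll calculate 100 × the lead's inhibitor-sensitive current ÷ the wild-type current from the same buffer, and put the recipe next to that figure in my memo. I won't claim that either buffer is the better guide to clinical benefit.

It would be tempting to triple the 7% and declare a pass. But the size of the lumacaftor effect isn't a conversion factor, and our lead could still turn out to be poor. It needs its own measurement.

I'll recommend closing the series on these grounds only if the lead misses the cutoff with phosphate and apical sodium present.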